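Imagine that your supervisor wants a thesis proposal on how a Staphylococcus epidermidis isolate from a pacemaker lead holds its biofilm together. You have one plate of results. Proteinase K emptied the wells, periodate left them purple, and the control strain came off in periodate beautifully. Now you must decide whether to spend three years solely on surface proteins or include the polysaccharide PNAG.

Keep PNAG in for now. A biofilm that needs it can sit through periodate, however well your control behaved, and needing protein does not stop it needing PNAG. Ask directly with dispersin B, which cuts that polymer. Use 20 micrograms per milliliter for thirty minutes at thirty degrees Celsius, and compare staining with buffer-treated wells. If this enzyme also removes the biofilm, your thesis concerns both components. Labs disagree on how often periodate misses PNAG, and some see no resistance, so run the two reagents side by side on your own isolate.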